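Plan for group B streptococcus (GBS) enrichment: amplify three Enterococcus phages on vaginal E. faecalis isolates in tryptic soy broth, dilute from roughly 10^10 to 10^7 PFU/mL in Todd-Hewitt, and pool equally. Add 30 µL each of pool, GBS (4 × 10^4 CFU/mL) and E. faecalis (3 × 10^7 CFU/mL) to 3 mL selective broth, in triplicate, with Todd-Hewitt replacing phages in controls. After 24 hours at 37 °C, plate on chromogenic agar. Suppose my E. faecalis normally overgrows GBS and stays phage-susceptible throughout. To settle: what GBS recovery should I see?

Selective GBS broth was designed for swabs whose competing flora is largely suppressed by its antibiotics. E. faecalis escapes that selection, so your phages have to supply it. Each tube starts with about 400 GBS, 3 × 10^5 enterococci and 10^5 phages per mL, giving E. faecalis a 750-fold lead.

Phage clearing usually relies on a dense, growing host, and yours starts fairly dilute, with only one phage per three cells. The enterococci will therefore multiply at first. However, adsorption accelerates as they do, and each lysis releases tens of phages or more. With susceptibility maintained, I would expect collapse within roughly several hours, leaving GBS time and nutrients to grow.

I also considered bacteriocins carried over from the propagation hosts, since some enterococcal products inhibit streptococci and your Todd-Hewitt control would lack them. But the lysates are diluted a thousandfold and then another hundredfold. They would need about 100,000 times the inhibitory concentration to matter, whereas crude supernatants typically lose activity after dilutions of roughly tens to thousands. Carryover is unlikely to affect recovery.

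You should see substantially better GBS recovery with phages: plentiful GBS-coloured colonies and much reduced enterococcal growth, against controls dominated by E. faecalis with few or no discernible GBS. As a rough estimate, treated tubes could reach 10^7 to 10^8 GBS CFU/mL or more, depending on the strain, so plate a dilution series if you want counts. The plan is sound as it stands.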